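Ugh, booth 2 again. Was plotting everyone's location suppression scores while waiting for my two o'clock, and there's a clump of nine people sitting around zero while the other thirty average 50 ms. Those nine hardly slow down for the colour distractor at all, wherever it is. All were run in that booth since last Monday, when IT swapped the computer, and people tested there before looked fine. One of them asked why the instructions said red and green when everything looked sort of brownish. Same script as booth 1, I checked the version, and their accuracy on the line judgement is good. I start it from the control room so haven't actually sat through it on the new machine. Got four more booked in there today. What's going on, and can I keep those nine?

The new computer is almost certainly distorting the colours, so the distractor no longer pops out. Line judgements would survive that. Exclude all nine, plus anyone else run there since the swap, as a documented equipment fault. Recruit replacements, since they've already encountered the location bias.

Before two o'clock, view a few trials in both booths and check these in order:

- If the desktop looks wrong too, turn off colour filters, night light and HDR, then match booth 1's colour profile and graphics settings.
- If only the task looks wrong, match the experiment software version, graphics driver and calibration file.
- If neither helps, check the monitor preset and swap the cable.

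Unless the colours match, ideally by colorimeter, move today's four to booth 1 or rebook them.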